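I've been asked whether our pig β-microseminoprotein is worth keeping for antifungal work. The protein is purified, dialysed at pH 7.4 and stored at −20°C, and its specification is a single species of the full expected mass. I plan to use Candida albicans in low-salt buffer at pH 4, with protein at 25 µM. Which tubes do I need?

Clipping during purification is the familiar fear, but the full mass answers that. I am less sure that purified means free of inhibitors. Dialysis removes small substances that are loose, while those a protein grips can stay through every buffer change. If this preparation retains calcium, which inhibits β-microseminoprotein, I could see no killing and write off good material.

For our pig preparation that is only a suspicion. Still, stored peptides of the human protein can appear inactive in acidic buffer without added calcium, probably from traces bound to them, and EDTA restores their effect.

I'll therefore premix protein with 25 µM EDTA and compare it with EDTA alone, beside the ordinary pair of protein and buffer. All get about 10,000 cells and four hours at 37°C, in replicate, with known active peptide plus EDTA as a positive control. If the protein still does nothing, I'll try 50 µM EDTA, with its own control, before reporting it inactive.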